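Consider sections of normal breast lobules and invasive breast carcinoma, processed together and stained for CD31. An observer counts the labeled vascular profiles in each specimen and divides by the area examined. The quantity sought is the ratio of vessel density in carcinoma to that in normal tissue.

Only detected vessels enter a count. With true density D and missed fraction m, observed density is D(1 − m). Hence:

Observed ratio = true ratio × (1 − m in carcinoma) / (1 − m in normal).

Equal losses cancel. However, most lobular capillaries can display CD36 without detectable CD31 or von Willebrand factor, while carcinoma vessels display CD31 and little CD36, so the ratio inflates. Therefore, co-stain CD36 and CD31, counting each validated vessel with either marker once. Evidence across laboratories is mixed, so confirm CD36-only profiles by red cells and laminin sheaths, then estimate m as their share of all vessels.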